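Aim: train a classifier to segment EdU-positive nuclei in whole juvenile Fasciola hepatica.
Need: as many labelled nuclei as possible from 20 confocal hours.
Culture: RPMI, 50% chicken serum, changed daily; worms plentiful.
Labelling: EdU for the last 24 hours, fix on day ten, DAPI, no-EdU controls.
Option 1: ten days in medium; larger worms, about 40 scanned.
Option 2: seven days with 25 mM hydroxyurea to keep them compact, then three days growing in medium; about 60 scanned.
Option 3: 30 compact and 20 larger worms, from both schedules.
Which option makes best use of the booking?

The figures of 40 and 60 count worms passing under the objective, whereas your classifier learns from nuclei that incorporated EdU during the final day. The yield is worms scanned multiplied by labelled nuclei per worm. Sixty compact worms therefore win only if each carries more than two-thirds as many labelled nuclei as a larger one, and nothing in the plan establishes that.

Consider why they would be compact. Hydroxyurea inhibits ribonucleotide reductase, starving DNA synthesis of precursors. In juvenile fluke, growth is closely tied to proliferation of the neoblast-like cells, which are the very cells EdU marks. The treatment would save scanning time by holding back the population you want to image. Untreated worms have ten days in rich serum to expand that population, while treated worms spend seven with it arrested, and prolonged exposure at 25 mM may kill some of it.

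The three days in fresh medium do count for something. The drug will have been gone for two days when EdU is added, so labelling may well resume, and released cells could enter S phase together. But resuming division doesn't mean making up a week of lost expansion. A 24-hour pulse already catches many cycling cells in untreated worms, which limits what synchrony could add. A rebound large enough to close the gap is possible, though I wouldn't stake the booking on it.

The larger worms might have dimmer deep nuclei or more crowded ones, but those are features the classifier must handle in ordinary specimens. Replication stress, by contrast, risks changing nuclear size and staining. Your no-EdU controls cover background under either schedule, and with worms plentiful, supply favours neither. Splitting the booking only averages the two yields, and the added variety would be useful mainly if you intended to analyse drug-treated animals, which isn't your stated aim.

Choose option 1, and spend the 20 hours on about 40 worms grown for the full ten days without hydroxyurea.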